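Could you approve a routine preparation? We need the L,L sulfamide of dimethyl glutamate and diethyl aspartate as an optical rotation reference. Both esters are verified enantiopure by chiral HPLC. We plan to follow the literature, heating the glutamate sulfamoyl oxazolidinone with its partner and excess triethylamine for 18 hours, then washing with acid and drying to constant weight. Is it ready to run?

Most people would question the starting esters' optical purity, but your HPLC settles that. I'm more concerned that sensitive molecules spend hours in a reactive medium, where they can become close relatives before anyone measures them. Plant chemists meet this when mildly acidic extraction turns a precursor into phenylalanine, which they then count as native.

Here hot base probably removes α-hydrogens reversibly, so some L,L product becomes its stereoisomers, and you would record a mixture's rotation as the reference value.

So, not yet. Evidence is sparse, but literature conditions can give diastereomers, and doubled NMR signals would be no surprise. Instead, heat the glutamate hydrochloride with sulfuryl chloride (3.3 equivalents, acetonitrile, 60 °C, 24 hours) without base. Mix the resulting sulfamoyl chloride with the aspartate salt on ice, add triethylamine last, and stop after 30 minutes at room temperature. Check by NMR and chiral HPLC before taking a rotation.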